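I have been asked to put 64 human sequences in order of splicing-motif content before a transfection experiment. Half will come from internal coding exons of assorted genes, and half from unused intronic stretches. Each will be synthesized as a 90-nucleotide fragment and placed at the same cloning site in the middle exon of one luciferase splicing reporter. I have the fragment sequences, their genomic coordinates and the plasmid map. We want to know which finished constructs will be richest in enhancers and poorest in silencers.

I should calculate motif coverage on the middle exon as it will exist in each plasmid, and sort on that. I will use the sense strand, drop 3 nucleotides at either end, and find the fraction of positions lying within at least one listed hexamer. That needs one pass with ESEcomb, the combined enhancer list, and another with ESScomb, the combined silencer list.

The genomic coordinates make me wonder about fetching the introns too. If I were deciding which of these sequences are real exons in the human genome, I would. For internal coding exons, the difference in coverage between an exon and its flanks identifies them better than exon coverage does, particularly with silencers.

But none of the native flanks will be cloned. Every fragment will sit between the same two reporter introns, so I would be comparing 64 exon values with one unchanging background. That cannot move any construct past another. Using the native introns would mean scoring sequence that isn't in the plasmid.

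I will send the two exon-only rankings and let the synthesis order go ahead.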